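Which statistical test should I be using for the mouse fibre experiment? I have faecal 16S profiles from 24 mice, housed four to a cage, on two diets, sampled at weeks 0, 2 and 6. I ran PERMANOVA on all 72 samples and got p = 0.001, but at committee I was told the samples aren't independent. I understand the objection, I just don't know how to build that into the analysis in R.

Use mixed models, with cage as the experimental unit, since cagemates share food and microbes. With lmerTest and week as a factor, fit lmer(y ~ diet * week + (1|cage) + (1|cage:week) + (1|mouse)), using unique mouse IDs. Here y is Shannon diversity or a CLR-transformed abundance. The interaction tests whether the diets diverge. Use Kenward-Roger degrees of freedom and FDR correction across taxa.

For overall composition, average relative abundances by cage and run adonis2 on the six cage profiles at week 6. With three cages per diet, there are only ten distinct splits, so p cannot fall below 0.1. Report R² and an ordination.

Setting strata to cage won't work for testing diet, because diet never varies within a cage. For more power, add cages rather than mice per cage.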